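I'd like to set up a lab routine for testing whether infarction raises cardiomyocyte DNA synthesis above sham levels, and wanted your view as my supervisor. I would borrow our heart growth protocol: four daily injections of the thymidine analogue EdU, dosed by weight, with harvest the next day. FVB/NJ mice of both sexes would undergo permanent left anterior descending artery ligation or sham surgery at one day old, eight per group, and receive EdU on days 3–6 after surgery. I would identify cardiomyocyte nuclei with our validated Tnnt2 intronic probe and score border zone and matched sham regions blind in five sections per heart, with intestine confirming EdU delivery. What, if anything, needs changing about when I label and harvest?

Surgery is at postnatal day 1, so the injections fall on days 4 to 7 of life and harvest is on day 8. I need to know whether a schedule borrowed from normal growth can catch an injury response and preserve it until scoring.

I start with delivery. Dosing by weight keeps exposure comparable if infarcted pups grow slowly, and the intestine will reveal failed delivery. The ligated core may receive little EdU, but scoring is in the surviving, perfused border zone. Any toxicity from repeated dosing is a burden both groups carry.

Each injection is available for a few hours at most, so the schedule takes four samples of S phase. I expect the neonatal response to develop over the first week after injury, and days 3 to 6 sit well within that. A peak shifted by a day or so would still be caught.

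My bigger concern is that sham cardiomyocytes are making DNA for binucleation at exactly this age. Could they saturate the readout? With continuous labelling they might, but brief daily pulses miss cells whose S phase falls between doses, as well as those that replicate outside the window. If S phase plus EdU availability spans roughly half a day, only about half the cells replicating once in the window would be labelled. I expect a substantial baseline with room above it, and age-matched shams measure that baseline directly.

Once labelled, a nucleus could end up in two daughter cells, become two nuclei in one cell, or become polyploid. That would matter for a claim about new myocytes, but all three reflect DNA synthesis, which is the stated question. One or two divisions before harvest should not dilute EdU below detection. Most infarct-related death should precede the first dose, so I expect little loss of labelled cells that way.

At scoring, dividing fibroblasts and immune cells could inflate the border zone count, but the validated intronic probe identifies the nucleus itself, avoiding guesses from surrounding cytoplasm. Blind scoring of matched regions covers selection bias.

I see nothing that needs changing in the timing. I would go ahead with EdU on days 3 to 6 after surgery and harvest on day 7.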